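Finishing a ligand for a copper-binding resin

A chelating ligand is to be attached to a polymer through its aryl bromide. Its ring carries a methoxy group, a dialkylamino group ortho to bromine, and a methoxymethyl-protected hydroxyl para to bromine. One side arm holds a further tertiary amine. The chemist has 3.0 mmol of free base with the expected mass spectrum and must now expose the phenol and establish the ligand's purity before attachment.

Choose HBr for the cleavage, so that the acid contains the same halogen as the ring. Strongly donating substituents appear to make bromination reversible in acid. With the customary HCl, some ligand can lose its bromine and some can become the aryl chloride, leaving its attachment point absent or much less reactive. With HBr, any halogen liberated is bromine, which can return to the ring.

This explanation is provisional and experience is limited, so rehearse on a small portion. For the full quantity, chill the ligand in 30 mL of dry methanol to −60 °C and introduce 0.90 mL of acetyl bromide dropwise, as the reaction releases heat. Allow 30 minutes cold and roughly 12 hours at room temperature. Once cleavage is complete, vacuum evaporation leaves the hydrobromide. Keep chloride salts and electron-rich scavengers out throughout.

Judge purity by LC-MS, because aromatic proton splitting does not distinguish the two halides. A 3:1 pair 44 units below the product's ⁷⁹Br ion indicates chlorination, and a halogen-free ion 78 below indicates debromination. Measure the salt's bromide content before calculating how much to load.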